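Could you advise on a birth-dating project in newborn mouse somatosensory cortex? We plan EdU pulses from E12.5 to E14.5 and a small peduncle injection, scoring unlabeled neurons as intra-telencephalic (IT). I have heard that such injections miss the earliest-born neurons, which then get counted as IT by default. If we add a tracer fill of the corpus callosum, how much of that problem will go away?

The fill won't recover those cells, because both tracers miss essentially the whole E12.5 cohort. It is a workable way to identify IT neurons positively, but it has not been shown to classify more accurately than exclusion, so I can't promise a percentage gain. You remove the unsupported IT assignment, which could distort birth order, by changing how you score. Fill the callosum at P5, put a second color in the opposite peduncle, and analyze the peduncle side at P10. Compare birth dates among traced neurons only, and report the rest as unclassified.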